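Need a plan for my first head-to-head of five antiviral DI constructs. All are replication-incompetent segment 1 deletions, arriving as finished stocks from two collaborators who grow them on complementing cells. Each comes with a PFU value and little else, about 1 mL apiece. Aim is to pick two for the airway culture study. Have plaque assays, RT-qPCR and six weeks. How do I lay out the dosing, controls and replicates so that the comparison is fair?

I would remeasure all five stocks side by side and dose by DI genome copies, because PFU values from two labs' complementing cells aren't comparable. Those cells supply PB2, so even particles lacking the DI segment should plaque, and these may accumulate at very low production MOI.

In week one, make single-use aliquots and run RT-qPCR on nuclease-treated samples, using a shared segment 1 region and one standard curve. Quantify segments 5 and 8 too, in replicate. If they agree but DI copies fall well below them, suspect segment loss and request another batch before rejecting that construct. Retiter together on one complementing line if available, and confirm there are no plaques on ordinary cells. Ask both collaborators about production MOI, passage history and purification.

Use week two for a pilot to find the dose range. In weeks three to five, run three independent experiments, each with all five constructs at four or five tenfold doses in duplicate. Keep one challenge lot, dose and timing throughout, at an MOI near 0.01, since heavy challenge can hide differences. A549 cells in 48-well plates conserve stock, and you should reserve half of each for repeats and airway work.

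Include untreated infection, uninfected cells, DI alone for toxicity, a reference antiviral, and mock supernatant from each collaborator. UV-inactivated DI helps reveal effects of carried-over interferon or debris. Code the tubes and randomize positions.

Read infectious yield by plaque assay on noncomplementing cells, since DI RNA confounds qPCR. In week six, rank by the dose giving a 90% reduction, treating each experiment as one replicate, and check whether ranking by PFU agrees. Break ties on toxicity and ease of supply.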